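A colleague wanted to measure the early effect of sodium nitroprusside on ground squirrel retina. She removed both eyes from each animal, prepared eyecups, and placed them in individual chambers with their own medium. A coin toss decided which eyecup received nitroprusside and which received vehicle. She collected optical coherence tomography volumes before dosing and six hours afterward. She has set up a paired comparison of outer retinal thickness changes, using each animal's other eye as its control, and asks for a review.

The paired comparison is appropriate. Fellow-eye controls become doubtful when a damaging dose of nitroprusside is injected into a living squirrel, because the opposite retina can also degenerate and make the difference between eyes too small. The route of that injury is unknown. Here, however, both eyes were removed before any drug was given, and they shared no medium. No circulation, nerve connection, or bath linked the treated tissue to its control. Additional vehicle-only animals are unnecessary, and pairing usefully accounts for differences between donors.

She should proceed as planned.

1. Register each six-hour volume to the initial volume from the same eyecup. Choose several corresponding regions in both members of the pair, away from cut edges.
2. Hide the treatment labels and segment the same outer retinal boundaries throughout. Apply identical exclusion rules for folds, detachment, and poor signal to both conditions.
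3. Average the regions to obtain one thickness per eyecup at each time. Calculate fractional change as six-hour thickness/initial thickness − 1, keeping the sign because injured tissue may swell.
4. For each donor, subtract the vehicle eyecup's change from the nitroprusside eyecup's change. This allows for the effects of dissection and time in the chamber.
5. Plot those differences and report their mean with a 95% confidence interval. If they are roughly normal, use mean ± t × s/√n, where s is their standard deviation, n is the number of donors, and t is the critical value for n − 1 degrees of freedom. A paired t test is the corresponding significance test.
6. Report masked grades of outer band integrity alongside thickness, since an average can miss local disruption.

She can describe the result as the effect of six hours of nitroprusside exposure on isolated eyecups relative to vehicle. Her choice of control needs no revision.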